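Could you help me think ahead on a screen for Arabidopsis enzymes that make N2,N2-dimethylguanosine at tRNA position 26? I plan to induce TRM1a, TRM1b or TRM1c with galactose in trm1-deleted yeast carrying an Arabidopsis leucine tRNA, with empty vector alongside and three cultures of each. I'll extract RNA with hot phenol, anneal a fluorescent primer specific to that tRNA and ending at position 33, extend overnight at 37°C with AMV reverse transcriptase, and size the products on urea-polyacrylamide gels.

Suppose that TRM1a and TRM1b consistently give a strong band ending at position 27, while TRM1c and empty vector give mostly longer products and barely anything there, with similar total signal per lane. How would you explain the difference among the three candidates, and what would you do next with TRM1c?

The obvious reading is that TRM1a and TRM1b each make N2,N2-dimethylguanosine at G26 of this tRNA, while TRM1c does not do so detectably. The two methyl groups disrupt Watson-Crick pairing, so AMV reverse transcriptase stalls after copying position 27, exactly where you see the band.

RNA structure or cleavage could also give a stop, but either should appear with empty vector too. Missing substrate or failed extension could give a false negative, but the longer products and similar total signal show that the tRNA is present and being copied in the TRM1c lanes.

What those lanes cannot show is whether functional TRM1c protein ever met the tRNA. A plant protein may be poorly expressed, misfolded or sent to the wrong compartment in yeast, and each would look just like empty vector. TRM1c could also be an active enzyme that prefers another tRNA or position, or needs a plant partner.

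I would first blot for tagged TRM1c in the soluble fraction after induction and check its localization, using identically tagged TRM1a as a positive control. If it has a predicted organellar transit peptide, try a version without it. If the protein is soluble and reaches the nucleus or cytosol, digest tRNA from that strain and measure dimethylguanosine and monomethylguanosine by LC-MS against empty vector. That surveys all the yeast tRNAs at once and can reveal single methylation, which stops the enzyme poorly. Then try other Arabidopsis tRNAs, or compare tRNA modifications in wild-type and trm1c mutant plants.

The straightforward reading holds: TRM1a and TRM1b each support G26 dimethylation, and TRM1c shows no detectable activity on this leucine tRNA in yeast. Whether that reflects different specificity or a failure to function in the host remains open, so start with the blot.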